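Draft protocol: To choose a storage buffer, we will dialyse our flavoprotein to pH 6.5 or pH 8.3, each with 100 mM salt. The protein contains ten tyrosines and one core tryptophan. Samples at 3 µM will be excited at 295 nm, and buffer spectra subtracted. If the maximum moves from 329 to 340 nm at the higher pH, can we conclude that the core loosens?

Comments: Changing the conditions may change what emits, and new light in the same channel gets booked to the reporter. Some flavonols similarly pass for surviving fluorescent parasites, probably by glowing inside the host cells.

Here, tyrosines may ionize at pH 8.3. Tyrosinate is excited at 295 nm and emits at 340-345 nm, so an intact core could appear open, and you would reject a good buffer. Before concluding anything:

1. Measure a tryptophan-free variant in both buffers, at the same concentration and settings.
2. If it stays dark, attribute the shift to tryptophan.
3. If it emits, substitute 7-azatryptophan at the core site, verify activity, and compare the buffers again, exciting at 310 nm.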